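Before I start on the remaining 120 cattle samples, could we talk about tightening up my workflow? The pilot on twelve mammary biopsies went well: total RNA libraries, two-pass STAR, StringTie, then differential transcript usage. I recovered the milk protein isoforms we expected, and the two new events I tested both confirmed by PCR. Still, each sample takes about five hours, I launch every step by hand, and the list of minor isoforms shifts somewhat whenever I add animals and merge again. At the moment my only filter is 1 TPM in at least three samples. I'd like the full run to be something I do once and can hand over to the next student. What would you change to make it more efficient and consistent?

I'd separate discovery from quantification and freeze the transcript catalog, since every new merge changes which isoforms compete for reads. Your pilot suggests the method itself is sound.

Put the steps into Snakemake or Nextflow with a sample sheet, pinned containers and a fixed genome and annotation. Run samples in parallel, allowing about 8 to 12 cores and 40 GB per STAR job. Align and assemble all 132 identically, merge once, then quantify against that catalog with Salmon using genome decoys. If discovery matters less than speed, assemble 30 to 40 animals balanced across groups and run only Salmon on the rest, accepting that you'll miss some rare isoforms.

I'd also replace the TPM filter. Milk transcripts distort TPM, and three samples out of 132 is permissive. Start by requiring novel junctions to have five unique reads in five animals. For usage testing, require ten counts and 5 to 10% of the gene's expression in at least as many samples as your smallest group. Total RNA contains pre-mRNA, so be stricter with retained introns and novel single-exon transcripts. STAR can also split its intronic reads between nearby repeats, creating false junctions that recur across animals, so screen the alignments and guide GTF with EASTR before StringTie. The gain in cattle is uncertain, so check on the pilot that removals are mostly unannotated and spare tandem genes such as the caseins.

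Before launching, rerun the pilot and confirm that the milk isoforms and both PCR-validated events survive. Keep that as the next student's test dataset, along with the frozen GTF and a short README, all under a tagged release.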